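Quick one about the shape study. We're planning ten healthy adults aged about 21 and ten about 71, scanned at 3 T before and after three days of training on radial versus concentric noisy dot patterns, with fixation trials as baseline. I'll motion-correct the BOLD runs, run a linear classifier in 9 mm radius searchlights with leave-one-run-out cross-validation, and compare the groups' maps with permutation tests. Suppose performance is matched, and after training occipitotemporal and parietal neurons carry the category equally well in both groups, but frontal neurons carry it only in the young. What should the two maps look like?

I'll follow the category signal outward from the neurons. Radial and concentric patterns drive slightly different populations, which produce slightly different blood flow changes, which become voxel patterns. Fine detail is lost to voxel averaging in both groups. The classifier then turns what remains into accuracy, which depends on pattern differences relative to noise.

The vascular step is where I could lose signal selectively. Older vessels tend to respond less strongly, and not uniformly across the brain. To change the expected picture, though, that loss would have to push older occipitotemporal or parietal patterns down to the noise floor. Healthy people around 71 generally retain clear task responses there, and a classifier trained within each person accommodates their own amplitude and spatial pattern. I would expect some reduction in accuracy at most, rather than missing regions. In frontal cortex, the supposition leaves no category signal for older vessels to lose.

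Next the signal passes through motion correction and into the searchlight. Older participants may move more, and atrophy leaves somewhat less grey matter in each sphere. Both cost a little sensitivity, but a 9 mm radius pools many voxels, and movement unrelated to category cannot produce consistent decoding in held-out runs. The spheres will mainly blur the edges of informative regions.

So after training I expect both maps to show above-chance decoding in occipitotemporal and parietal cortex, with frontal clusters in the young and frontal accuracy near chance in the older group. The direct comparison should show its main young-over-old difference frontally, although with ten per group it may capture only the strongest part. Older posterior clusters may be slightly weaker or smaller, which alone would not imply poorer neural coding, but the maps should broadly reflect the neural arrangement you describe.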